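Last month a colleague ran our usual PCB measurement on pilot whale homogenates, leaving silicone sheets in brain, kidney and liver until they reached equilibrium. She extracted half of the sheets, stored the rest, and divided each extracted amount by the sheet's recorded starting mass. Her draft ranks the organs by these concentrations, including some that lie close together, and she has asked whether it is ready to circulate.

The close rankings could reflect PCBs carried in by absorbed lipid. Kidney, though leaner, tends to add about 0.6% to a sheet against brain's 0.3%, enough to inflate their ratio by around 7%. Neither fat content nor one average captures such twofold differences, and these figures are too weakly established to borrow.

She should wipe, water-rinse, dry and reweigh the stored sheets, checking noise against blanks, and then extract them. Each concentration should be divided by 1 + Kf, where f is that sheet's fractional gain and K is the congener's lipid/PDMS partition coefficient, or approximately 23.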